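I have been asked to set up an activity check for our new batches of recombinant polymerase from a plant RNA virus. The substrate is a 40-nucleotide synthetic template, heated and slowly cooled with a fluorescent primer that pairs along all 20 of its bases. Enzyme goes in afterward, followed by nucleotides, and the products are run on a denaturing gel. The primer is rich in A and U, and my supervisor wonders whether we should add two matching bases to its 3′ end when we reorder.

Normally I would add matches for stability, although that can backfire when a polymerase grips the template's end and only a few bases pair. There, a primer reaching past the base in the incoming nucleotide site can fail once that base's matching NTP is supplied, probably through competition. But my substrate is a preannealed duplex of 20 base pairs. The primer is already paired when the enzyme arrives, and its growing end lies far from the template's 3′ end. I will order the longer primer, anneal it as usual, and assay with all four NTPs.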